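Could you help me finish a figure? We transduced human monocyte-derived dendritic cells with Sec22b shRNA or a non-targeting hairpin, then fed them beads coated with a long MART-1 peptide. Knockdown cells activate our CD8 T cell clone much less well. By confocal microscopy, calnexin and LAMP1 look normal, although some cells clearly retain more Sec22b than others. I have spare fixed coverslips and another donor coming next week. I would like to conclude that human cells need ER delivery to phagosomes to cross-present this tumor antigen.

The usual approach is to show normal ER and lysosome staining and assign the defect to ER delivery, but those stains miss storage endosomes. These carry insulin-regulated aminopeptidase (IRAP) and syntaxin 6, and can nearly vanish with Sec22b shRNA. IRAP loss alone speeds phagosome maturation and impairs cross-presentation, even while ER proteins still arrive.

1. Start with the spare coverslips. Co-stain Sec22b with IRAP and with syntaxin 6. Include GM130 for the Golgi, LAMP1 as a stable control and, if possible, EEA1 for ordinary early endosomes.
2. Collect unsaturated confocal stacks of at least ten planes, with identical settings for both hairpins.
3. Plot each marker's mean intensity against Sec22b, one point per cell. This is the decisive analysis, and your uneven knockdown supplies the dose series. If the compartment is being lost, IRAP and syntaxin 6 will fall with Sec22b, EEA1 will change little and GM130 may rise.
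4. Syntaxin 6 also occupies the trans-Golgi network. On sum projections, divide integrated density by area inside and outside the Golgi, then compare outside-to-inside ratios between hairpins to separate redistribution from overall loss.
5. If the endosomes are depleted, pulse the next donor's cells with ovalbumin beads for 20 minutes and chase for zero or 40 minutes. Measure LAMP1, Rab7 and remaining ovalbumin on isolated phagosomes by flow cytometry. Earlier marker arrival and faster antigen loss resemble IRAP deficiency.
6. Measure ER delivery separately through phagosomal calnexin or TAP, ideally alongside IRAP-knockout cells. An inhibitor cannot replace these, because it lowers presentation without detectably altering maturation.
7. Check that shRNA-resistant Sec22b restores both endosomes and presentation, or confirm by knockout.

The endosome loss rests on mouse cell imaging with one possibly off-target hairpin and no rescue, and is not a proven cause of the presentation defect. If both markers stay normal in your most depleted cells, this explanation is unlikely.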